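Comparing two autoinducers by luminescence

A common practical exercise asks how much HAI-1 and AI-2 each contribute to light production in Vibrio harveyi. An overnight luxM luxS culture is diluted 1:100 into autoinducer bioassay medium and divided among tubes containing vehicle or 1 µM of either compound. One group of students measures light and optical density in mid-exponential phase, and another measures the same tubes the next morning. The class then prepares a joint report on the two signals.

A hasty report would pool the sessions and assign each signal a fixed strength, which can overstate the early effect of HAI-1 a hundredfold or more. The sessions probably measure different mixtures, although the tube labels are unchanged.

Begin with an inventory of signals at each reading. The mutant retains the synthase for CAI-1, which accumulates chiefly around stationary phase. An HAI-1 tube therefore holds essentially one signal early and may hold two by morning. Where timing is uncertain, collect culture fluids during growth and test them with signal-specific reporters.

Next, predict from cells experiencing the same mixture. The early tube corresponds to a luxS cqsA mutant, which makes only HAI-1 and is dark. Unoccupied receptors continue to phosphorylate the common relay, and occupied ones are only partly inhibited, leaving little LuxR. Place early HAI-1 light about three orders of magnitude below AI-2 light. Use luminescence for this comparison, because exoprotease and isolated kinases respond in different proportions.

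A signal that does little alone can still contribute in combination. Prepare a matrix of both compounds, including zero and spanning 0.1–25 µM. Expect AI-2 to saturate above approximately 5 µM. At 0.1–0.25 µM AI-2, as little as 0.1 µM HAI-1 can double the output. Look for this increase before declaring a stock faulty, and always use D-HAI-1, as the L-form is essentially inactive.

For each tube, calculate R = (light − blank)/optical density. The combination is more than additive if

R(both) > R(HAI-1) + R(AI-2) − R(vehicle).

Finally, report early and late values separately. The contribution of CAI-1 is plausible but not directly demonstrated, and can be examined by supplying or withholding a CAI-1 source in a triple synthase mutant. Reports from different laboratories are mixed, so verify the early ratio locally. It should not be extended to overnight cultures, spent-medium additions or receptor mutants.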